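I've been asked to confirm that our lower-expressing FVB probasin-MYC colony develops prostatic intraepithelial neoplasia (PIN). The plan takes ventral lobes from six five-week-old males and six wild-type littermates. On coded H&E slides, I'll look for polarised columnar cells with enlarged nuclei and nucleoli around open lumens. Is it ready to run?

I'd be assigning a stage by appearance, which overstates progress when the appearance precedes the defining event. Older mice pose that problem: pre-invasive cribriform glands lose their muscle sheath while keeping basal cells, so unequivocal invasion needs infiltration plus complete loss of keratin 5 or p63. Nuclei mislead then too, since microinvasion from those glands is less atypical than PIN.

But my animals will be five weeks old. PIN is expected by four weeks, cribriform lesions from eight, and microinvasion at around a year. At this age, the big nuclei and preserved architecture directly identify the lesion I'm after. I'll run the plan as written and report PIN from the H&E slides.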